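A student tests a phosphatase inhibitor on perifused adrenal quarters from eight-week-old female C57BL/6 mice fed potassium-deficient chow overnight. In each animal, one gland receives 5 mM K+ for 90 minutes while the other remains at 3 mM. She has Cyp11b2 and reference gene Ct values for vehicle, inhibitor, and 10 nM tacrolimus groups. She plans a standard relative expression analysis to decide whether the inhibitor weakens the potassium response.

**1. When can the choice of animals undermine this assay, and does that apply here?**

Trouble arises with male mouse fragments, which, on limited evidence, show no detectable induction under this stimulus and so offer nothing to inhibit. Pooling the sexes can also dilute the response. Her mice are all female and received the usual overnight diet, so she can proceed as planned.

**2. How should she analyze the Ct values?**

She subtracts the reference Ct from the Cyp11b2 Ct for each gland. She then subtracts the control gland's value from the stimulated gland's to get one ΔΔCt per mouse. She compares these values between inhibitor and vehicle groups, for example with a t test, and reports fold changes as 2^(−ΔΔCt).

**3. What pattern would support inhibition?**

Vehicle should show roughly a doubling, meaning a ΔΔCt near −1, and tacrolimus should sit near zero. If those controls behave and the inhibitor group is reliably closer to zero than vehicle is, she can draw the ordinary conclusion that the compound blunts induction.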